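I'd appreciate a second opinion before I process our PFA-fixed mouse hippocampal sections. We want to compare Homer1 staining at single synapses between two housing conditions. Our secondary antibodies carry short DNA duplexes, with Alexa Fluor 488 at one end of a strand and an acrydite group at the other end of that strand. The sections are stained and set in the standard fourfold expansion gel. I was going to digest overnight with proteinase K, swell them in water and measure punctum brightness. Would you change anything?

I would go ahead as planned. Digestion threatens intensity measurements when a dye is attached to the gel only through a protein, as with an ordinary HaloTag ligand. That is a reason to leave such sections unsoftened and expand them twofold in a low-acrylate gel, although success in water differs among labs and needs a trial section.

Your fluorophore shares a DNA strand with an acrydite group, which joins the polymer during gelation. It stays tethered after the antibody is digested. Skipping digestion would gain you nothing and would invite tearing in a fourfold gel.

Use proteinase K at 8 units/ml in your usual digestion buffer overnight at room temperature, protected from light. Wash in excess water until the gel stops growing, then immobilize it and image both groups with identical settings. Look over the first gel for distortion and calculate its expansion factor from landmarks. Segment the puncta, subtract nearby background and compare integrated intensities by animal, keeping staining and digestion times the same throughout.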